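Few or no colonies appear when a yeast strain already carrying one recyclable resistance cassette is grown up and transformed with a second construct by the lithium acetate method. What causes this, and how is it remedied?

The cause depends on what the plates select for. If they contain both drugs, suspect loss of the first cassette during the grow-up. Recyclable cassettes can excise through leaky recombinase expression, as with the SAT1 flipper or a loxP marker in a strain still carrying Cre. Patch the culture on the first drug to check. The remedy is to restart from a verified resistant colony, grow it in glucose under selection, and plate the transformation on the new drug alone. However, S. cerevisiae carrying the MAL2-driven SAT1 flipper can grow poorly in nourseothricin broth, leaving too few cells to transform. Expand such a strain on YPD agar with 10 or 75 µg/mL nourseothricin, give it only a short drug-free YPD culture, and check that transformants retain the cassette. Cassette loss does not explain empty plates when only the new marker is selected.

In that case, the likeliest cause is inadequate recovery or poor competence. Harvest cells after two doublings, at an OD600 of about 0.6 to 1.0, and use fresh 50% PEG 3350, denatured carrier DNA and about 1 µg of construct. For S. cerevisiae, heat shock at 42 °C for 20 to 40 minutes, then allow three to four hours in drug-free YPD so resistance is expressed before plating. Shorten the heat shock if the first mutation makes the strain fragile.

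The second construct may also recombine into the first cassette. MX markers share promoter and terminator sequences much longer than typical targeting arms, so one can replace the other, giving cells that die on double selection. Use an unrelated cassette, extend the arms to several hundred bases, or excise the first marker beforehand. Excision is essential if both constructs use the same marker, although skipping it then produces a lawn.

Finally, the double mutant may be sick or inviable. To distinguish these causes, transform the strain and its parent side by side with the construct, a control plasmid and no DNA. Plasmid failure indicates poor competence, while construct failure in both strains implicates the DNA or selection. Construct failure only in the marked strain suggests cassette interference or a genetic interaction. Incubate for five days to catch slow growers, then fall back on crossing the single mutants and dissecting tetrads.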